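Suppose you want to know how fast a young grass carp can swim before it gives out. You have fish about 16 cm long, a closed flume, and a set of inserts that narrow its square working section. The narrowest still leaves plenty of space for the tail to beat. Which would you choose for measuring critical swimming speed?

We get that number by stepping up the current until the fish fatigues, so it reflects the apparatus as well as the animal. Let the carp occupy 9% of the cross-section instead of 2%, and you lose almost a quarter of the speed. You obeyed the textbook 10% limit, and the tail had room! The standard correction hands back just a fifth or so of what you lost. So take π times body depth times body width, over four, and multiply by fifty. Use that section area, with even flow, or validate something smaller against it, starting below 5%.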